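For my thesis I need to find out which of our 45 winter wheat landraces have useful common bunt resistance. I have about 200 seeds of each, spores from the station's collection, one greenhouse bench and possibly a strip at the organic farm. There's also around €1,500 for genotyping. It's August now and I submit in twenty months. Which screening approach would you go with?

I'd screen all 45 in an inoculated field nursery this autumn, then retest the best in the greenhouse. You only have one full field season, since a second would mature after you submit. Ask the farmer now, because bunt can contaminate soil and machinery. If that's unwelcome, try for station ground.

In September, check that the spores germinate on water agar at about 15 °C, allowing a week. Use a local mixture if possible, and shake 100 seeds per landrace with about 1 g of spores per 100 g. Sow two randomised blocks of 50 seeds per row, about 5 cm deep, once the soil is at 5 to 10 °C, since warm soil is the usual reason these trials fail. Repeat a susceptible check throughout, and add a resistant check and any Bt differentials you can get.

Count bunted and total heads at dough stage, cutting open doubtful ones. You want the susceptible check above 50%, and under 10% is the usual field cutoff for resistance. Landraces are mixtures, so harvest healthy plants individually from promising rows.

Next August, retest the best ten or so with 60 seeds each, split between two contrasting spore sources. Germinate at 8 to 10 °C for three weeks, vernalise at about 4 °C for seven to eight, then grow under 16 hour days. You should be scoring by February. Some resistance that holds in the field can exceed 10% in pots, possibly because of the long cold spell, so keep any landrace that fails only indoors and flag it for another field test.

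Spend the genotyping money after the field results, on a SNP array for individual resistant and susceptible plants. Comparing them with the differentials at published Bt loci can suggest which genes you have, but 45 entries are too few for useful association mapping.

If you can't get land, run the same pot method this autumn with 25 plants each, in batches if necessary. It usually gives heavier infection, so use it to rank the landraces and find strong resistance, and report moderate scores as unresolved. Either way, keep 40 seeds of each away from the spores and multiply some as insurance.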